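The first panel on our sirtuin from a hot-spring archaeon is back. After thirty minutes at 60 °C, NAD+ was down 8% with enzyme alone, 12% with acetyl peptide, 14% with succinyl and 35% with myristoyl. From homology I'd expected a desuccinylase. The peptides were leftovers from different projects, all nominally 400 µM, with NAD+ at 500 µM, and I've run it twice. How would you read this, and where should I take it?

I'd provisionally read this as a long-chain deacylase. After subtracting the enzyme-only loss, you have about 20 µM NAD+ consumed with acetyl, 30 µM with succinyl and 135 µM with myristoyl. That is plausible, since other archaeal sirtuins remove myristoyl groups and homology predicts acyl preference imperfectly. The two smaller signals are too close to background to rank.

The main weakness is the leftover peptides. Different sequences can change rates severalfold, and old stocks may be well below their nominal concentration, so desuccinylation is still possible. The 8% background could largely be thermal NAD+ breakdown.

First, run the existing reactions on LC-MS to confirm deacylated product and check the starting peptides. Include no-enzyme and no-NAD+ controls for each, plus NAD+ alone. Product that requires both enzyme and NAD+ establishes the activity. Quantify it against standards to see whether it matches the extra NAD+ lost, since an acyl peptide can sometimes stimulate NAD+ hydrolysis without being deacylated.

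Then order all three acyl groups on one backbone, ideally adding octanoyl, with a tryptophan for quantification. Follow product by HPLC at 2, 5, 10 and 20 minutes, with the pH set at 60 °C and enzyme adjusted to keep conversion below 15%. Titrate peptide from roughly 2 to 400 µM, watching for myristoyl cloudiness, and compare kcat/KM, because a single high concentration can hide large preferences.

Meanwhile, check a structural model for the tyrosine and arginine that bind succinyl in Sirt5. If both are present, try other backbones before abandoning your prediction.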